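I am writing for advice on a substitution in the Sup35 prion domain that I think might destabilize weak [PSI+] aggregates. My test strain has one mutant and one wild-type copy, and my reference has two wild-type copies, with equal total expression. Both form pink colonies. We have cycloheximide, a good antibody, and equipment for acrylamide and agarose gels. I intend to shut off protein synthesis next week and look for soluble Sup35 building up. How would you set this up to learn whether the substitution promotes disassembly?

Design it to detect the loss of a decline. Weak [PSI+] aggregates continue to absorb monomer after synthesis stops, so soluble Sup35 falls in the reference. An effective mutant may merely hold it level.

Use a wild-type pilot to choose an interval that shows the fall, starting near 100 minutes. Sample at least five log-phase cultures per strain, then split each between cycloheximide alone and cycloheximide plus 3 mM guanidine hydrochloride, which inhibits Hsp104. Sample again at your chosen time. Measure soluble protein by gel entry after incubation in 2% SDS at 53°C, and total protein after boiling.

Calculate R = soluble after / soluble before. You need statistical support for two differences. The mutant's R must exceed the reference R with cycloheximide alone, even if it never passes 1. Guanidine must also lower the mutant's R, bringing the decline back. The guanidine-treated reference shows the inhibitor's general effect.

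Pink colonies do not rule out a positive result. If the test is negative, try a higher proportion of mutant protein before accepting it.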